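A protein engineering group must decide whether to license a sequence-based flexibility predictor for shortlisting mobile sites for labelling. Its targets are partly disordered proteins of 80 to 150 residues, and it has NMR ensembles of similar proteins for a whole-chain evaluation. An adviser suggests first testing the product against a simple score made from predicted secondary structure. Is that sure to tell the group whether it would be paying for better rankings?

**1. What goes wrong if the group skips the test?**

It could pay for a correlation available from simply ordering coil > strand > helix. Tools as established as PROFbval, IUPred and DISOPRED3 have no significant edge over that ordering.

**2. Will the test answer its question?**

Yes, given enough proteins, it shows whether the product ranks ensemble spread better than the simple score. It does not identify the signal responsible. Whether it works better than controlling for predicted disorder and terminal distance is untested, so the group should apply those controls as well.

**3. How should the group reach a decision?**

Use proteins outside the product's training set, coding PSIPRED output as helix 1, strand 2 and coil 3. Average per-residue RMSD across individually superposed, sliding 10-residue windows. Obtain both methods' Spearman correlations with it for each protein, then the median paired difference, confidence interval and Wilcoxon signed-rank result. Regard a median correlation near 0.7 as the realistic high end. Add proteins if the interval is broad, and pay for better ranking only after a clear win.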